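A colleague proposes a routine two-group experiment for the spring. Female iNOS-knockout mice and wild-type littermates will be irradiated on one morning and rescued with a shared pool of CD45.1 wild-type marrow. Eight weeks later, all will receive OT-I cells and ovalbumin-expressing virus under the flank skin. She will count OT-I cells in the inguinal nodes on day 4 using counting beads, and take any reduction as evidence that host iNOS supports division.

The groups are well matched, but the inference is unsafe. Her knockout recipients will have low specific counts in nodes that fail to trap lymphocytes, so recruitment could account for the reduction. Without transplantation, knockouts have approximately double the wild-type count at that time.

She should reserve uninfected animals from both groups and compare how many times over infection raises total node cells in each. She should also check her effect's direction against intact knockouts. I would approve the plan with those additions, and require that failed swelling be reported as leaving the host contribution undetermined.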